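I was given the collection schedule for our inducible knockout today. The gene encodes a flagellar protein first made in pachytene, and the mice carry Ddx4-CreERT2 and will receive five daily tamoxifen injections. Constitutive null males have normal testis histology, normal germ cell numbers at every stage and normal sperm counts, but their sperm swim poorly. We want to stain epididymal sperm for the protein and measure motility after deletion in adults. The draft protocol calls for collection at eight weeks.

The standard plan is to wait weeks, which can backfire when spermatocytes need the gene to survive. Deficient cells then die without replacement, leaving mostly cells that escaped deletion, and I would have to look within days of dosing.

Here, though, the null males produce normal numbers of cells all the way through to sperm. Deficient cells survive and progress, so waiting gives escapers no advantage. Eight weeks also lets deleted spermatogonia become epididymal sperm. I will keep that date, include injected controls and confirm protein loss in each male as usual.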